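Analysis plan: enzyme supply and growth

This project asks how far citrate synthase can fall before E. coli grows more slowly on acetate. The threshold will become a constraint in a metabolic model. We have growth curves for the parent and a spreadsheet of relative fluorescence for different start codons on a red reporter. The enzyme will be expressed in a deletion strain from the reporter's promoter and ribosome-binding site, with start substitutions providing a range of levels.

The conventional analysis would choose six codons from the spreadsheet and plot growth against their listed strengths. Its flaw is that the horizontal axis would describe the reporter. On citrate synthase, the same codons could differ severalfold and fall in another order, despite matching upstream DNA. Even the common alternative starts are unreliable in this respect. The fitted threshold would carry that error into the model, so both axes will be measured on our own strains.

1. We will inspect the early coding region for additional in-frame starts, which might prevent expression from falling far enough.
2. We will fully randomize the three start positions of the citrate synthase gene and sequence the pool to check base balance. Clones will be recovered on permissive medium to preserve weak variants.
3. We will pick 100 colonies. The chance of sampling a desired range is 1 − (1 − f)^n, where f is the fraction of variants in that range and n is the number picked. This gives about 79% if only one codon qualifies and 99% if three do.
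4. We will screen growth on acetate against the parent and deletion strain, retaining normal, intermediate and poor growers. No codon will be excluded, or treated as a zero, because it was dark on the reporter.
5. Retained variants will be sequenced, rebuilt and retested in independent cultures. Enzyme abundance will be measured after piloting each lysate over a wide dilution series.
6. We will fit growth rate against measured abundance and report where it reaches 90% of the parental rate, with a confidence interval.

This tuning strategy has been examined on few genes, and many clones may make no enzyme. If the measured levels leave a gap around the threshold, we will give the model a bracket instead of a point estimate.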